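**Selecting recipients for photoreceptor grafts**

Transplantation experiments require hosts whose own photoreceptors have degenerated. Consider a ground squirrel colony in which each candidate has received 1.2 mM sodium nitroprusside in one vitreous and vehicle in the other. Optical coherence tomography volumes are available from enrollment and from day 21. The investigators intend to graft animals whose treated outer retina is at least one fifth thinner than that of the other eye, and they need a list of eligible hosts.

The eligibility rule depends on an eye that the drug may also have harmed. Damaging doses of nitroprusside can produce degeneration on the vehicle side in ground squirrels. With equal starting thicknesses, hypothetical losses of 40% and 30% give an apparent thinning of 1 − 0.60/0.70, or about 14%. A suitable host would be rejected.

Eligibility should instead rest on each eye's own history. Register several sites across visits and calculate loss as 1 − day 21 thickness/enrollment thickness. Subtract the mean loss in separate squirrels, matched for age and season, that received only vehicle in both eyes. Apply the threshold to this value, and confirm by masked grading that the intended graft site lies within a lesion, since damage is uneven.

Evaluate the opposite eye identically and record its condition as a result. If injured, it cannot serve as the healthy standard for later recovery, because it would flatter the graft. Such injury is only sparsely documented and its mechanism is unknown, so each candidate must be examined individually.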